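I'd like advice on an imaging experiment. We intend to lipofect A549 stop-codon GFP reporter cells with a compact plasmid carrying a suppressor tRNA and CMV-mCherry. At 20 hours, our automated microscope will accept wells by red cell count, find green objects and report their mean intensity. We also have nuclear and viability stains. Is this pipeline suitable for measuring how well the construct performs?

In lipofected A549 cells, a CMV marker on the tRNA plasmid makes readthrough-positive cells much rarer, while their brightness and the marker count look normal at 20 hours. Your pipeline would miss that loss.

Use your stains to count every live cell, and report the percentage that are green. Add wells receiving the plasmid minus its marker cassette, at equal copy number, with promoterless filler balancing total DNA. Should the marked plasmid trail, try supplying mCherry separately. That may or may not recover responders, so image again and let the green percentage choose your format.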